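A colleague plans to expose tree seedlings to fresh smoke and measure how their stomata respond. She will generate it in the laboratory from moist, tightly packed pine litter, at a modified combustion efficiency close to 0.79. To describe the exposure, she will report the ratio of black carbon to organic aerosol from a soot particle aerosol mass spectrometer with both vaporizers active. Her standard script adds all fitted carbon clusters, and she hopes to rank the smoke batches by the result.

The script needs changing before this smoke is described. When such litter smolders, only about a tenth of the apparent black carbon signal comes from C₁⁺–C₄⁺. The rest comes from larger clusters, led by C₅⁺, and drives the ratio above what thermal-optical analysis gives. Charring of organics in the laser is a likely, though unproven, cause. She could end up linking a leaf response to soot that the plants scarcely received.

She should restrict black carbon to the four carbon ions at m/z 12, 24, 36 and 48, which removes the disagreement. To confirm this on her instrument, she should sample filters at the chamber inlet and have them analyzed by NIOSH-870 with an adsorbed-vapor correction. The comparison value is elemental carbon over 1.8 times organic carbon.

The ranking should be dropped, since smoldering ratios lie so close to zero that even filters barely tell batches apart.

I recommend proceeding with the four-ion ratio, reverting to her script only if it matches the filters, and reporting the filter value if neither calculation does.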